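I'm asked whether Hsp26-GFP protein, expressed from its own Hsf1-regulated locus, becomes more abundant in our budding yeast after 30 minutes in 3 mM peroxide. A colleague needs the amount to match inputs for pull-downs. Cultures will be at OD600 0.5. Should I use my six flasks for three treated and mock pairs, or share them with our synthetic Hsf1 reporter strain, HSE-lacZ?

Using one heat-responsive readout for another stress gives me pause, because a regulator can be active while one target stays quiet. Tagged Hsp26 and Btn2 can report starvation yet miss peroxide, and HSE-lacZ the reverse, probably through promoter preferences. Labs differ on this, so anyone measuring Hsf1 activation should build both types and check each stress.

That error, though, requires the protein to stand in for Hsf1. My colleague wants the amount of the protein itself. If it stays level while lacZ soars, the answer is still that it stays level. I'll run three pairs of Hsp26-GFP cultures, blot against actin, and report treated over mock.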